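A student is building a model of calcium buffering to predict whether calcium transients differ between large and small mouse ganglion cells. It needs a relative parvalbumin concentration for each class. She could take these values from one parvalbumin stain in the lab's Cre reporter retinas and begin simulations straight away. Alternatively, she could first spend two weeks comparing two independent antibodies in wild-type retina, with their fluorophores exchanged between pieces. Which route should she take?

Question 1: Which route gives the model a defensible input?

Answer: The second does. Large ganglion cells in reporter retina can be faint with one parvalbumin stain and intense with another, even though both identify the same positive cells. With a single stain, the predicted calcium difference could reflect her staining setup.

Question 2: What should she calculate?

Answer: Using well-separated fluorophores, unsaturated images and independently drawn outlines, she should measure both stains in the same cells. For each, she calculates (large-cell mean − background) / (small-cell mean − background). Equal ratios support an abundance reading. A mismatch that moves with the fluorophore implicates detection. One that moves with the antibody implicates reagents, and calls for titrating both and staining with each alone.

Question 3: What goes into the model if the ratios still conflict?

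Answer: Neither ratio qualifies as a measured concentration ratio, and neither does their average. Reporter brightness cannot break the tie, because it marks recombination. She should record the values as labeling intensities for the named stains, and set the parameter from an independent measurement, such as mass spectrometry of sorted cells.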